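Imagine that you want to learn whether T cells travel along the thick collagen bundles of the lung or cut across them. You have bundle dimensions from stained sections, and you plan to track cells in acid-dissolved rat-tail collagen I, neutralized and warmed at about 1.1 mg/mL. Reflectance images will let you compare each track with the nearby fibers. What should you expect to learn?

You will learn how T cells move through a fine, marrow-like mesh, because that is what this recipe makes. However good your tracking is, the cells cannot follow bundles that aren't there.

So build the bundles first. Crowding the collagen with 8 kDa polyethylene glycol, or PEG, can bring them up to tissue size. Don't grab a larger PEG, since at equal volume occupancy it gives smaller fibers. Aim for 100% occupancy by mixing neutralized collagen at 2.25 mg/mL with an equal volume of roughly 400 mg/mL PEG in PBS. That figure is an estimate, so try either side of it. Give the gels an hour at 37 °C and two PBS washes.

Now, collagen preparations differ, so spend a day imaging cell-free gels with and without PEG against your lung sections. Measure stiffness too, because it can rise about fivefold and could itself alter migration. Begin tracking only when you have evenly spread bundles near lung size and know that your cells stay viable.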